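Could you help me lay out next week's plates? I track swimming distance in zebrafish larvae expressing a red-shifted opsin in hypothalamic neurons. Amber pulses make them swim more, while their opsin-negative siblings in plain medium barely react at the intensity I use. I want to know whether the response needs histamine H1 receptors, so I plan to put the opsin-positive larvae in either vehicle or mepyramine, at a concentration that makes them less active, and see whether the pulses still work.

Give half the wells in each treatment to opsin-negative siblings, and illuminate everything identically. Larvae can see amber light, and their indifference in plain medium may not hold in mepyramine. Swimming triggered by the flashes could then disguise a complete block. I can't say whether this drug does that in fish, but those wells will tell you.

For each larva, subtract baseline from light-on distance per minute. Conclude that the response persists only if treated opsin larvae increase reliably more than treated siblings, judged by the confidence interval on that difference.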